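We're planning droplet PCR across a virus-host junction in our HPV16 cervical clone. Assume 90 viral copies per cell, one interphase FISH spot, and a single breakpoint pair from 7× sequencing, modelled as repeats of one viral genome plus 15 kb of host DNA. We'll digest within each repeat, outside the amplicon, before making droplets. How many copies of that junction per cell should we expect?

Linked repeats sharing a droplet would ordinarily cause undercounting, but your digest separates them.

The weaker step is getting from an overall amount to the size of one component. That works only if the list of components is complete, and a survey that recognises things by their edges can skip something long and uninterrupted. A virus-only tandem array has two host junctions at any length, which probably explains how it slips through light sequencing. It would contribute to your 90 without contributing this junction. You could therefore get nearly 90 or severalfold fewer, and might discard a sound assay as inefficient.

Neither your single spot nor your single breakpoint pair excludes such an array, and matching host amplification wouldn't either. To get a prediction, blot DNA from the same passage with a viral probe after cutting the virus once. Expect about 90 times the fraction of signal in junction bands. A 7.9 kb band indicates head-to-tail copies or episomes, which a non-cutting enzyme will distinguish. Then cross-check by fiber-FISH with viral and flanking probes, scoring virus-only fibers too and sizing the alternating array from its highest counts.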